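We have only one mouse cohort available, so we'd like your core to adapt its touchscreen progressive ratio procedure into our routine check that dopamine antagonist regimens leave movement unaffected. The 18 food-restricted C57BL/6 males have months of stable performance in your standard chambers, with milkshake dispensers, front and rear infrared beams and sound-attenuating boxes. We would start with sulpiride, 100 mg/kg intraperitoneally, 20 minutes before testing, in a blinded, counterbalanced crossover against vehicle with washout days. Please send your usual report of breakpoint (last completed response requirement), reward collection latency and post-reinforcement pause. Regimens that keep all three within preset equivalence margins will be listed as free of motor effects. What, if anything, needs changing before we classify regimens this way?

Your stable baselines, blinding and counterbalanced crossover deal well with practice and order effects, and equivalence margins are the right way to support a claim of little change. Sulpiride enters the brain slowly, so any result will apply to the interval tested, and effects could still emerge later.

The harder question is where a motor effect would appear during that interval. Breakpoint reflects how much work a mouse will do, and a somewhat slowed animal can still complete the same ratio. Post-reinforcement pause mixes movement with consumption and willingness to restart. Collection latency comes closest, but it times a short, heavily practised, cued approach to milkshake by a hungry animal. Such movements can survive dopamine blockade that reduces self-initiated activity. A mouse could therefore work and collect normally while moving around the chamber much less, and all three measures would pass. Tighter margins would not catch that.

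The front and rear infrared beams can register this activity, but their counts are absent from the report you requested. Using them needs no extra mice or sessions. They should be expressed as rates, because progressive ratio sessions can end at different times. A fall would not by itself distinguish motor impairment from sedation or reduced exploration, but it would rule out saying that movement was unaffected. We do not yet know whether this regimen causes one.

We would run your crossover with front and rear beam breaks per minute added to the required outcomes, setting their equivalence margins before dosing. A regimen should pass only if both rates and your original three measures meet their margins, and should then be listed as having "no detected effect on task performance or chamber locomotion at this dose and interval."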